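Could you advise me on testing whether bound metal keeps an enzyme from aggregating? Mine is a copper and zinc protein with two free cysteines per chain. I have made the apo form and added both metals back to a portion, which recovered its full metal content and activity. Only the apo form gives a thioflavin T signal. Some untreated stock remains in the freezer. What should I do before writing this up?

Usually one confirms metal content and activity and credits the metals, but neither measurement detects copper-catalyzed cysteine oxidation, which may itself suppress aggregation. Thaw that stock and measure its metals. Label all three preparations with maleimide-PEG in SDS and compare gel shifts, where fewer shifts mean fewer free thiols. Test the reloaded enzyme under conditions that aggregate the stock, then remove its metals and repeat. Claim protection by binding if thiols are preserved and aggregation returns. Failing that, report stock versus apo, with actual occupancies.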